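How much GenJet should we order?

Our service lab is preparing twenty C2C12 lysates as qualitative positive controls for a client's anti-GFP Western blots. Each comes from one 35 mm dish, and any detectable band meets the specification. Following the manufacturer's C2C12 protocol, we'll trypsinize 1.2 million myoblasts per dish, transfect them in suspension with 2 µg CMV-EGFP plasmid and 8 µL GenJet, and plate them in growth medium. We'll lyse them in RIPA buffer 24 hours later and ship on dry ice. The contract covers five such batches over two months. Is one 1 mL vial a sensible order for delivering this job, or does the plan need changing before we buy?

Each dish takes 8 µL of GenJet, so a batch of twenty takes 160 µL and five batches take 800 µL. Some master mix always stays in tubes and tips, and allowing 10% for that brings the total to 880 µL. The remaining 120 µL would repeat about a dozen dishes. It would not quite cover a whole extra batch, so it matters whether anything in the procedure makes wholesale failure likely.

The reagent first has to last through repeated opening, and two months of normal refrigerated storage is well within its shelf life. The complexes then meet freshly trypsinized myoblasts. C2C12 cells can be awkward to transfect, but you are using the manufacturer's procedure for this line, and even modest efficiency would satisfy your specification. Plating 1.2 million cells makes a crowded 35 mm dish, and any that fail to attach will leave with the medium. Plenty should remain, however, and 24 hours in growth medium gives little opportunity for differentiation.

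By harvest, the CMV promoter should have produced ample EGFP for a Western blot. The protein is soluble and intracellular, so it stays with the cells during washing, is released by RIPA, and remains in the supernatant when debris is spun out. Any loss of fluorescence is irrelevant because the client detects denatured protein with an antibody, and shipping on dry ice preserves those epitopes. None of these steps is likely to turn an abundant protein into an undetectable one, so repeats should be rare.

Order one 1 mL vial and keep the plan as written. I am confident it will cover all 100 dishes, with enough left for pipetting losses and occasional repeats.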